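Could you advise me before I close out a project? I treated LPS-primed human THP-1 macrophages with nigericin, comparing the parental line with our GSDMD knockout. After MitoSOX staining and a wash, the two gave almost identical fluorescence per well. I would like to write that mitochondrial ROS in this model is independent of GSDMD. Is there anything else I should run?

A well's fluorescence is roughly the number of retained cells times their brightness. Nigericin ruptures parental cells, and losing half would conceal a twofold ROS excess.

Repeat both lines, unstimulated and stimulated, with and without 5 mM glycine, present from one hour before nigericin through staining, washing and reading. Glycine blocks rupture while GSDMD pores stay active. Before staining, confirm that it lowers parental lactate dehydrogenase release to the knockout level, since the evidence for this approach is limited to infected mouse macrophages. Compare blank-subtracted fold changes over matching unstimulated wells. A parental excess emerging with glycine supports a GSDMD contribution that lysis had hidden.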